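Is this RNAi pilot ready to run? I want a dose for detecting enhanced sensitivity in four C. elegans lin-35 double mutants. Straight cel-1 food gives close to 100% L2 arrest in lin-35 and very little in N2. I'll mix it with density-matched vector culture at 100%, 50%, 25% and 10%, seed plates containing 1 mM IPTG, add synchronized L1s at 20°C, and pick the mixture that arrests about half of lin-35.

Best answer: Look at the gap between your top two doses. Logarithmic spacing suits a response that fades over a wide range. When each individual either crosses a threshold or doesn't, and the treatment is barely strong enough, the whole population can change sides within a single halving.

Your N2 result marks cel-1 as a weak clone, so even lin-35 probably clears the bar narrowly. You risk seeing full arrest on the first plate and next to none on the rest. There would be no midpoint to pick, and settling for one of those dilutions could make real enhancers look ordinary.

Change the series before you run it. Giving just a third of the mixture over to vector can leave about 5% arrest, so use 100%, 85%, 75%, 67% and 50%. These are fractions of total volume, making 67% two parts RNAi to one part vector. The window rests on sparse evidence and may move with induction conditions, but go below 50% only if arrest is still high there.

Change your selection rule too. You only want to see arrest go up, so take the strongest mixture that leaves lin-35 at roughly 5–20%. If the response collapses between neighbouring mixtures, test between them or try the weaker on the doubles. Then compare each double with both its singles on the same batch of plates.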